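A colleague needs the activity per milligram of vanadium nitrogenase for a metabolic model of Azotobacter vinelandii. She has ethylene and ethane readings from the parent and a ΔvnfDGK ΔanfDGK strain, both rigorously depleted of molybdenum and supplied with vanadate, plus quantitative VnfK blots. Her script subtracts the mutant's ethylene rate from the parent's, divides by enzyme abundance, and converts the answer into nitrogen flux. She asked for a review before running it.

The subtraction has to go, because it could assign zero or negative activity to a working enzyme. Under these conditions the mutant can match its parent in ethylene output and in ethane fraction, about 0.6%. It accumulates much more NifDK than the parent, plausibly loaded with FeV-co. Its rate therefore does not represent a background shared by both strains.

Subtract cell-free blanks instead, and report each strain separately. For the model parameter, assay a ΔnifDK culture in the same medium and divide by its own Vnf abundance. Confirm the genotypes by PCR, and blot all strains for NifDK, VnfK and VnfG. Ethane cannot substitute for those blots.

Next, measure cellular Mo by ICP-MS. Multiply pmol Mo by roughly 0.2 to estimate the nmol ethylene per minute that conventional nitrogenase could contribute, and compare that with the observed output.

Constrain nitrogen flux separately with 15N2 incorporation, since equal acetylene reduction need not mean equal fixation. Describe FeV-co loading as an inference unless a vanadium-free control and analysis of purified NifDK support it.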